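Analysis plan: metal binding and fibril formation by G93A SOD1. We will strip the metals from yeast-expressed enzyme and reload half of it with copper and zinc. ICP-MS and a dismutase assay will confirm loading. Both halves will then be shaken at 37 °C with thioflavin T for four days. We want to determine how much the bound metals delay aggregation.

Count free thiols by maleimide-PEG gel shift in both halves and in enzyme reserved before stripping. Added copper can irreversibly oxidize cysteines while metal content and activity look perfect, and such protein may fail to aggregate even where cell-metalated enzyme does. We will therefore shake all three under conditions that aggregate the reserved enzyme, such as pH 3 with 1 M guanidine, alongside reloaded protein stripped again. We will credit the metals only if thiols survive and restripping restores aggregation. Otherwise, we will compare reserved enzyme with apo-protein and report measured occupancy.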